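An injection of 5% DMSO and 40% polyethylene glycol is intended merely to carry a drug into an infected mouse. Yet these solvents can curb bacteria and inflammation themselves, leaving the drug less disease to relieve. In general, a carrier that acts like its contents makes those contents look weak. Consider a worked case.

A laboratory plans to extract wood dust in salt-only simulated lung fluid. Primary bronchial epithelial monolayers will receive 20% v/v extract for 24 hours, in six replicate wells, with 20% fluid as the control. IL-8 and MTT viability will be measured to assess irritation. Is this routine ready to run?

No group here escapes the carrier, so any stimulation from it would pass for resting secretion. The fluid takes the solvents' place, although it would raise the readout where they lower it. Irritant dust could then be judged innocuous.

Whether airway cells react this way needs testing, but their oral neighbours give grounds for suspicion. There, protein-free artificial saliva at 5–20% can inexplicably raise IL-8 up to some 15-fold in fully viable monolayers, while 3D tissues show no consistent rise. The laboratory should first titrate blank fluid from 1 to 20% against medium, and adopt the highest percentage within a preset tolerance. If none qualifies, it should extract in medium or test the blanks on a 3D airway model.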